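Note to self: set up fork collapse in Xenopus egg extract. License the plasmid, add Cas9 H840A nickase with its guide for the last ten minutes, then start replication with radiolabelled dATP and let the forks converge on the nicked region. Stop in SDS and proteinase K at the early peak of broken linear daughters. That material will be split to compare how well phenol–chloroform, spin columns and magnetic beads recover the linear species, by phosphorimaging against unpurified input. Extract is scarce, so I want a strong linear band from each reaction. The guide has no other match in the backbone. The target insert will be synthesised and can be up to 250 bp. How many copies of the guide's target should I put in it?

A fork needs only one nick to collapse, and on naked plasmid a single good target can be nicked almost completely. That would argue for one copy. Your nickase, however, arrives after the plasmid has been sitting in extract, which assembles nucleosomes while it licenses. Cas9 engages wrapped DNA poorly, and it has only ten minutes before you start replication. I would expect a lone target to be covered on a substantial fraction of molecules, which would then consume extract and label while yielding circles.

More enzyme would do little for a buried site, whereas extra targets give each plasmid more chances to expose one. A nucleosome covers about 147 bp, so a tight cluster could be hidden all at once. Spreading the copies across most of your 250 bp makes it much likelier that one lies in a linker or at a loosely wrapped edge.

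Could several nicks break the plasmid without replication? Nearby nicks on opposite strands could, but targets facing the same way put every nick on one strand and leave the other continuous. They should also break the same daughter, so you still expect at most one linear product per plasmid. The gain is in the fraction of plasmids that respond.

Converging forks may collapse at different copies, making the linear molecules differ by up to about 200 bp. That would matter for mapping ends, but on a plasmid of several kilobases it should only broaden the band slightly. All three purification methods receive the same mixture anyway. Proteinase K should remove bound Cas9, and unrelated spacers keep the repeats manageable for synthesis and cloning.

I would put in five copies, each with its PAM, all in the same orientation and starting about 50 bp apart, with different spacers between them. That occupies roughly 225 bp. Sequence the insert in the actual plasmid preparation before spending extract, in case repeats have been lost. I am fairly confident that five will give a stronger linear band than one, though the size of the gain depends on how much chromatin forms during licensing.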